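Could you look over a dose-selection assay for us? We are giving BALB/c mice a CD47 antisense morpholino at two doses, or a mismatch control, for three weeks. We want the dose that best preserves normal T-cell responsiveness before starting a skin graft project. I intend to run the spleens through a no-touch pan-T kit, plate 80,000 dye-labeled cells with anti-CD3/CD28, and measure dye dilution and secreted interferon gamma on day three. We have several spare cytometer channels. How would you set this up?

Spend those channels on identifying the cells before and after culture. Kits that target NK cells through CD49b, CD11b and B220 leave immature ones behind, and lowering CD47 may enlarge that population. These cells can multiply in stimulated wells, so an apparent dose effect could reflect a changing mixture.

1. Before labeling, Fc-block a sample from every mouse and stain viability, CD3, CD4, CD8, NKp46 and CD122. The last two replace NK1.1, which does not work in BALB/c.
2. Using whole spleen as a guide, find NKp46+ or CD122+ cells within the CD3−CD4−CD8− gate. Compare their share of live singlets across doses.
3. Seed 80,000 divided by the CD3+ fraction.
4. Restain on day three and assess division in NKp46-negative CD4+ and CD8+ cells. Activated T cells lower CD3 and express CD122, so exclude nothing on those two markers.
5. Verify any interferon difference with sorted T cells from every arm, because gating cannot correct a supernatant.

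The evidence is thin and comes from C57BL/6 mice, so let your own stain establish whether carryover differs here.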